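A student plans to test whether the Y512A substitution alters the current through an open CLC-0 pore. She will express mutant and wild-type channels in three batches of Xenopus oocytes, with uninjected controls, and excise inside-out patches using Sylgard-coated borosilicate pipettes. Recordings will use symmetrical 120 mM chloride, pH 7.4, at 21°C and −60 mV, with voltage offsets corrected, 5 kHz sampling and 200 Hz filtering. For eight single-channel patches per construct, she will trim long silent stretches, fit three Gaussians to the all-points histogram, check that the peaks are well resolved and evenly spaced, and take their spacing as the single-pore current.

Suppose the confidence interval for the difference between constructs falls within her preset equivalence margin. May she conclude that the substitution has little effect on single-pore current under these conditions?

Amplitude histograms are most simply interpreted for channels with one pore, where three evenly spaced peaks would suggest two channels in the patch. CLC-0 instead has two pores with independent fast gates, together with a slow gate that closes both. Within a burst, one channel therefore shows zero, one or two open pores, and adjacent peaks are separated by the single-pore current. Trimming long silences removes mainly slow-gate closures, changing the weight of the closed peak without moving it.

The method also needs each level to last long enough to survive filtering. A 200 Hz filter has a rise time of roughly 1.7 milliseconds, whereas wild-type fast-gate dwell times near −60 mV are roughly ten to tens of milliseconds. Because Y512 lies beside the central chloride site, its replacement could alter gating or introduce flicker. Events near the filter limit would smear the peaks, and a pore that almost never closed would fail to give three, so her resolution check addresses both. Much faster flicker could be averaged into the open level, but that limits any single-channel measurement, and concealing a substantial change would require a coincidental cancellation.

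Signal size is another consideration. A conductance of roughly 8 to 10 pS gives about 0.5 to 0.6 pA per pore here, which should be resolvable with coated pipettes at this bandwidth. Symmetrical chloride and corrected offsets give both constructs the same driving force. Oocytes have their own channels, including calcium-activated chloride channels, but these are unlikely to imitate bursts with two equal steps, and uninjected controls show that background.

The tyrosine's position might make an unchanged current surprising, but contact with a bound ion does not mean that a side chain limits its passage.

The risk of false equivalence appears low. Provided the stated peak checks pass and the interval lies within her preset margin, she may conclude with good confidence that Y512A has little effect on single-pore current under these conditions, without changing the plan.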